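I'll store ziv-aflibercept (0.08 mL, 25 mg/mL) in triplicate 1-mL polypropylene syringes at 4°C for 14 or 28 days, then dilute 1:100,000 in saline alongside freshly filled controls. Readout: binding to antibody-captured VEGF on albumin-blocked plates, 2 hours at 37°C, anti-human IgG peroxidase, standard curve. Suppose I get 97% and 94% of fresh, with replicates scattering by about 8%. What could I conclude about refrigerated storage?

At face value, VEGF binding is retained through 28 days. Drops of 3% and 6% sit within the 8% scatter and do not establish a downward trend.

Could protein sticking to the polypropylene be lowering the stored values? Each syringe holds 2 mg of drug and has roughly 1 cm² of wetted surface. An adsorbed protein layer amounts to roughly 0.5 µg per cm² or less, so the walls would take under 0.1% of the dose, far below anything this assay could see. Surface losses could be proportionally larger after the 1:100,000 dilution, but fresh and stored samples share that step. Adsorption in the syringe does not affect the interpretation.

I could conclude that storage in these syringes at 4°C for up to 28 days caused no detectable loss of VEGF binding. With triplicates, the 95% interval on each comparison is roughly ±18 percentage points, so the result supports binding being largely preserved for four weeks, without resolving changes of a few percent.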